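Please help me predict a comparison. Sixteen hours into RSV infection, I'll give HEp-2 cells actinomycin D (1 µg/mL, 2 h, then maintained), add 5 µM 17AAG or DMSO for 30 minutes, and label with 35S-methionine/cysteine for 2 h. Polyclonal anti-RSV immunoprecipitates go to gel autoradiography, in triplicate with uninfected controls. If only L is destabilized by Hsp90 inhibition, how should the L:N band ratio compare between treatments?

Let's start with what darkens the film. Each band reports protein that was made during the two-hour label, survived until lysis and came down with the antibody. Older protein is invisible. Actinomycin D suppresses host transcription while sparing RSV's RNA-dependent polymerase, and 17AAG is present before labelling starts, so we are watching L made while Hsp90 is inhibited. Methionine and cysteine content affects the L:N ratio equally in both treatments.

Could losing L drag N down too and hide the effect? L makes the viral mRNAs, but we already have sixteen hours' worth of polymerase and transcripts. N synthesis would have to fall as much as labelled L within 2.5 hours, which is unlikely with that stock in place. A general dip in translation would also largely cancel in the ratio.

Next we ask what else affects the band near 250 kDa. A comigrating host protein could mask a loss, but it would need to supply much of the signal, and the uninfected lanes should reveal that. L is also scarce and may be recovered partly through its association with P and nucleocapsids, so misfolded L could disappear through insolubility or failed assembly as well as degradation. Those all lower the ratio, so they limit what we can say about mechanism without changing the prediction. If L didn't need Hsp90, we would expect about the same ratio in both treatments.

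We should therefore see a lower L:N ratio with 17AAG than with DMSO, with a fainter L band and roughly unchanged N, P and M. The size of the drop depends on how quickly new L is lost during labelling, so it needn't vanish. We should quantify within the linear range, using separate matched exposures if the much stronger N band saturates.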